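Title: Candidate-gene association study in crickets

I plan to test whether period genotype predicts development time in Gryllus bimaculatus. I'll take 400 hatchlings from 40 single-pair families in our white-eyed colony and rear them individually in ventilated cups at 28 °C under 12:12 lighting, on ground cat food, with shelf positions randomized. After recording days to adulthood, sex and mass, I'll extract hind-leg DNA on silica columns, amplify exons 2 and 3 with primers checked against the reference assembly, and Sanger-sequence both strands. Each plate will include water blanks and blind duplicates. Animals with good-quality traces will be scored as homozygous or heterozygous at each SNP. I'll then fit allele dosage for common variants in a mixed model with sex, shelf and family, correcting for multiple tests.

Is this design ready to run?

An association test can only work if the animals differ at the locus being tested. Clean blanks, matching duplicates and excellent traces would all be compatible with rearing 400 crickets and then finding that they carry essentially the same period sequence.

Sequencing the parents would settle that cheaply, provided each trace represents both chromosomes. When would it not? If a deletion removes the primer sites, carriers read as SNP homozygotes and animals with no intact copy drop out as failed reactions. Nothing in the design predicts such an allele, but it has been found experimentally in white-eyed crickets that a colony can harbour a period deletion spanning exons 2–10. Both amplicons lie inside it, so dosages could be wrong and the most disruptive genotype would go unscored.

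The evidence is thin, and this colony may be free of it. Families from intact parents are safe, whereas a carrier passes it to about half its offspring. A reference assembly cannot tell these cases apart.

Before rearing, sequence the 80 prospective parents and measure their exon 2 copy number by digital PCR against a single-copy autosomal gene. Two copies give a ratio near 1, carriers 0.5 and deletion homozygotes zero. Replace any parent with the deletion.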